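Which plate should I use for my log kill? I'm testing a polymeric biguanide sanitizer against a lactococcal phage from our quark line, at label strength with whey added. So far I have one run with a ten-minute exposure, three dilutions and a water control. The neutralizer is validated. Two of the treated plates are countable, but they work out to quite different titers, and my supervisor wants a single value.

Most people would take the best-looking plate or average the two, but either choice could hide what matters. This sanitizer can pull intact phages into aggregates that each form one plaque and may come apart on dilution. Survivors then go uncounted. Neutralizer validation won't catch it, as no phage touches active biguanide in that test.

It could also be a pipetting slip, and the lactococcal evidence is limited, so see whether it recurs. Do three fresh runs, sampling before treatment and at 2, 10, 20 and 30 minutes. Neutralize immediately, handle all tubes alike, and plate tenfold steps beyond where plaques should vanish.

Add the counts from two neighboring dilutions plated at equal volume to get N. The more dilute should hold N/11, with a standard deviation of 0.29√N. For 220 plaques, that is 20, give or take 4. Then plot titer against time, looking for rises larger than the water control's scatter.

Repeated trouble with either means "not quantifiable, aggregation suspected." Give your highest trustworthy titer at ten minutes or later as minimum survival. If everything agrees, report log₁₀(control/treated), calling it a PFU reduction.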